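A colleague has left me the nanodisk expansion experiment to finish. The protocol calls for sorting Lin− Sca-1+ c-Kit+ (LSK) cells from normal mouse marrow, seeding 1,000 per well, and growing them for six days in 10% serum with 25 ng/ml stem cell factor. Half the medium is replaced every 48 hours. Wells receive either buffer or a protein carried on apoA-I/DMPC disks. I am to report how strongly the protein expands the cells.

Disks with nothing in them can increase both total cells and absolute LSK numbers under these conditions. A comparison with buffer alone would hand that gain to the protein.

My first guess would have been that HDL-like particles remove cholesterol and slow division. But that expectation comes largely from mutant or fat-fed animals and LDL-stimulated cultures, where there is cholesterol-driven proliferation to reverse. For my normal cells, I should expect empty disks to beat buffer. Here is what I need to do.

1. Above all, I will add empty-disk wells to every run, with the same lipid composition, lipid dose, apoA-I dose and feeding schedule as the loaded wells. I must match the whole preparation, because some particles in the loaded stock may carry no protein cargo.
2. I will equalize residual detergent and test a range of empty-disk doses for all six days.
3. I will report viable counts alongside LSK numbers, calculated as viable count times the LSK fraction of viable cells. A steady percentage could conceal a growing population.
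4. Within each experiment, I will divide empty by buffer for the carrier effect, and loaded by empty for the added cargo effect. Comparisons across independent experiments will be paired.
5. I will assess signaling separately. Empty disks can expand these cells without detectably stabilizing β-catenin, so a flat blot would not show that they are inactive.
6. If we track uptake, I will include an early sample and report signal per cell in each gate, since extra divisions dilute label and alter the population.

The evidence for this carrier effect is thin and its mechanism is unknown. If we change the serum, cytokines or dose, I will recheck its direction. I will also describe any gain as LSK expansion, because only transplantation could show more functional stem cells.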